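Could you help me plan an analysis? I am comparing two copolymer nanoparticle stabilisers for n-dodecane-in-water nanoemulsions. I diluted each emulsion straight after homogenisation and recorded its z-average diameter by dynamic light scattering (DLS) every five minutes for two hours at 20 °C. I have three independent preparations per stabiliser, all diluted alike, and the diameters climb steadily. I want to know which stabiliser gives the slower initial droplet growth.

Your DLS data will do the job. The z-average becomes a doubtful guide over weeks of storage, when it can sit still while the distribution widens, and that calls for a technique that separates droplets by size. You are asking about the first two hours in fresh, diluted samples, a period in which DLS can follow Ostwald ripening. I would use the standard analysis.

1. Halve each z-average diameter to obtain a radius r, and plot r³ against time t for every preparation.

2. Fit r³ = r₀³ + ωt, where r₀ is the starting radius. The slope ω is the initial ripening rate, in nm³/s if you use nanometres and seconds.

3. Inspect the residuals to confirm that each plot is roughly straight.

4. Calculate the mean and standard deviation of the three slopes for each stabiliser. Judge the difference between stabilisers against that variation between preparations.

Report the values as initial rates, stating the temperature, dilution and fitting window. They describe those early hours and should not be extrapolated to a shelf life.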